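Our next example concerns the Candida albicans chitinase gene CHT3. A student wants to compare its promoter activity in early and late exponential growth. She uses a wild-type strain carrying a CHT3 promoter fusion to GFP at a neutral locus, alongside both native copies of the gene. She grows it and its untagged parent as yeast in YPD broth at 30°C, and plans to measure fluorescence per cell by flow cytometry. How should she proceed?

She can proceed as planned. Cells that lack Cht3 remain attached in YPD broth, which distorts per-cell readings and is the reason to prepare deletion mutants on Winge agar. Her strains retain both working copies, so they should separate normally, and changing the medium would change the very conditions she wants to examine. She should sample the broth at each stage, wash into PBS, take the customary look under the microscope and gate singlets. Then she can subtract the untagged parent's background and compare median GFP fluorescence.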